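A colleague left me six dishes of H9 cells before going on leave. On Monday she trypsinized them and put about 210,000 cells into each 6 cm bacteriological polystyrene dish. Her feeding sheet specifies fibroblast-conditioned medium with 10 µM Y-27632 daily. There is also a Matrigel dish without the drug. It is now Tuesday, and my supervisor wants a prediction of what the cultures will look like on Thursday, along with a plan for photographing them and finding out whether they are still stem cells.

My first thought was floating balls, but that treats the drug as nothing more than a survival aid. Blocking ROCK frees myosin phosphatase, lowers myosin II activity and loosens junctions. In conditioned medium it also lets cells attach to bare polystyrene, although nobody is sure how. Had she used mTeSR, I would expect attachment to fail.

Each dish has about 21 cm², giving a sparse 10,000 cells/cm². My prediction is therefore mostly separate, compact cells stuck to the bottom. I will keep adding the drug, photograph that surface on Thursday and passage by Friday.

This behavior is documented in only a few lines, so I want a number for ours. After staining, I will divide the Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells. I will score 50–100 cells in at least five areas, eventually in three independent experiments. The value should fall well below that of the Matrigel colonies.

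I must not mistake scattering for differentiation. I will also check Nanog, test three-germ-layer potential and see whether colonies return on drug-free Matrigel.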